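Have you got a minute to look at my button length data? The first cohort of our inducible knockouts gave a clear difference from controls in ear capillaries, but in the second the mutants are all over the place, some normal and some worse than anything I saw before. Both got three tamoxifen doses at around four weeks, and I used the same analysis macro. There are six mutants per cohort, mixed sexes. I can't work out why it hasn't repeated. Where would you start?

My best bet is uneven recombination in the second cohort. Tamoxifen that was poorly dissolved or leaked after injection could leave some mutants effectively wild type. Plot each mouse's button length against deletion, ideally by staining for the protein in spare ear tissue, since a reporter can overstate loss.

That explains the normal mice better than the unusually severe ones, so also check sex, weight, exact age and time to harvest. Smaller mice get more from a fixed dose, and buttons are still maturing at four weeks. Regenotype the normal mutants too. If none of that fits, see whether the worst ears also have badly disrupted collectors, which can disturb buttons in the capillaries draining into them.

If the controls also shifted, suspect staining or imaging, and overlay the macro's masks on the raw images.

Next time, use fresh, fully dissolved tamoxifen at 75 mg/kg for five days, and set a deletion cutoff before unblinding.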